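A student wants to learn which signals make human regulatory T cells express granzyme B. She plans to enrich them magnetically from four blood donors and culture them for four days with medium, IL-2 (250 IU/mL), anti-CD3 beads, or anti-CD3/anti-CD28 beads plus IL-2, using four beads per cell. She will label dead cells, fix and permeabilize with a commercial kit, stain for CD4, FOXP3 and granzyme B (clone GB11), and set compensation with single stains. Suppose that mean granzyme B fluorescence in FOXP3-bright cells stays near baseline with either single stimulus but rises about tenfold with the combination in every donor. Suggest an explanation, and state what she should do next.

The obvious explanation is that regulatory T cells need combined signals to express granzyme B. Neither the T cell receptor nor IL-2 suffices alone, but together with CD28 they plausibly sustain enough PI3K, mTOR and STAT5 activity to induce it.

Could activation merely make the gate look brighter? Enlarged cells have more background fluorescence, but roughly twofold or threefold is more plausible than tenfold. Contaminating conventional T cells can also acquire FOXP3 and granzyme B, but they generally express less FOXP3, so the bright gate excludes most. Neither is likely to explain so large a rise in all four donors.

She should next establish which parts of the combination are needed, since CD28 stimulation appears only in the full mixture. Adding anti-CD3 plus IL-2, and anti-CD3/anti-CD28 without IL-2, will answer that. She can then test the pathway by adding rapamycin or a PI3K inhibitor before full stimulation, with vehicle controls. Her working conclusion holds: combined stimulation induces granzyme B in these cells, whereas either single stimulus does not.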